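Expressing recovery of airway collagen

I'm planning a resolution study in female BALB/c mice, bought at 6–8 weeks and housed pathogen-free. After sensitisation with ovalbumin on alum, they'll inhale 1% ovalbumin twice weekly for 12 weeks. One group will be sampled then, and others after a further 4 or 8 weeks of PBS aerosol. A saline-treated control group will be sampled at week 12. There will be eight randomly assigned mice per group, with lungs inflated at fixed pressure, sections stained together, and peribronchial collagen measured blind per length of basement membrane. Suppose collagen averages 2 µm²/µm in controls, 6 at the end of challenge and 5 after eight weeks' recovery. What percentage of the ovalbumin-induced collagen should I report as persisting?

Let's trace the collagen from the airway wall to the number. We start with 2 units of normal matrix, and challenge adds 4. During recovery, some is degraded, some is replaced and some stays as cross-linked fibres. At the end we find 5, of which 3 lie above the control level.

That subtraction assumes the normal matrix is still about 2. Could age or handling have added to it during the eight weeks without a matched control? These mice are roughly five months old at the end of challenge and seven months at the last sampling, so they are mature adults, well short of old age. PBS aerosol is not a meaningful fibrotic stimulus, and the controls have already had twelve weeks of saline and handling. If baseline crept up to 2.2, we would get 2.8 out of 4, or 70%. To bring persistence down to half, it would have to reach 3, a 50% rise in two months in healthy mice. That is implausible, so drift should move the answer by only a few points.

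Next the collagen passes through fixation, sectioning and staining. Could we lose area without losing protein? Resolving oedema or compaction of fibres could shrink the stained area somewhat, so we should describe the result as collagen area. Fixed inflation pressure, a shared staining run and normalisation to basement membrane length deal with the main differences in stretch, stain and airway size. Nothing here suggests a distortion comparable to the 3-unit excess.

We should report that about 75% of the ovalbumin-induced increase persists after eight weeks, calculated as (5 − 2)/(6 − 2), with the week-12 saline group stated as the reference. Equivalently, about 25% has resolved. Dividing 5 by 6 to get 83% would wrongly count normal collagen as induced.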